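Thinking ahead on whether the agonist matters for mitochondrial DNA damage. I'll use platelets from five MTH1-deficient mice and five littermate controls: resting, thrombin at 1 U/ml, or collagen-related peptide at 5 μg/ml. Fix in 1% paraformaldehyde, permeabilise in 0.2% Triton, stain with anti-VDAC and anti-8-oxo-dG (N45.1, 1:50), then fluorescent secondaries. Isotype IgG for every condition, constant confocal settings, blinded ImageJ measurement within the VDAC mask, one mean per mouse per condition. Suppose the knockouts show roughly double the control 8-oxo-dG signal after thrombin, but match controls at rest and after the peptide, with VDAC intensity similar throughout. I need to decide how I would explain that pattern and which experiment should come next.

The obvious reading is that thrombin generates more mitochondrial oxidant than the peptide at these doses, and that MTH1 normally clears the resulting 8-oxo-dGTP before it enters mitochondrial DNA. Similar VDAC intensity argues against a difference in mitochondrial content.

Could the extra signal be oxidised RNA? Mitochondria contain plenty of RNA, and isotype IgG would not reveal such binding. However, N45.1 recognises the sugar as well as the oxidised base and strongly prefers the deoxy form, by roughly two orders of magnitude. Oxidised RNA would have to be in very large excess, and rise selectively in thrombin-treated knockouts, to produce a doubling. Nothing here points to that, and any shared RNA background would shrink the ratio.

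Next I'll measure mitochondrial superoxide with MitoSOX in both genotypes under all three conditions, then repeat the staining with and without MitoTEMPO. I expect more superoxide with thrombin, and loss of the knockout excess with the scavenger. My working explanation holds: MTH1 limits mitochondrial DNA oxidation under the stress that thrombin imposes.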